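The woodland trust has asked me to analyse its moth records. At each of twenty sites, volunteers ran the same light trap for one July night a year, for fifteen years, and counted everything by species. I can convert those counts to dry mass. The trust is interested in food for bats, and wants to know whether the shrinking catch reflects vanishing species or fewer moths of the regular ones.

Scarce moths will come and go from these lists by luck. Mixing years to estimate that luck would build the decline into my yardstick. Instead I'll randomly separate each night's individuals into two halves and calculate lost, gained and shared-species biomass between them. Those values sit at zero years apart. The same halves, first with first and second with second, supply the longer intervals, and I'll look for movement away from zero's values. This won't capture weather effects, and I can't assume it suits light traps, so I'll check against paired traps.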